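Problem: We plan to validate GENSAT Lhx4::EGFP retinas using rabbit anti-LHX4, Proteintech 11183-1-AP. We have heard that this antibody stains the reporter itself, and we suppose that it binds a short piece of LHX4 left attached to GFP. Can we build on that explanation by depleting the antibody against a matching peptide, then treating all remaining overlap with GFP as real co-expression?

Your explanation is the most likely one, but it is not secure enough to make depletion a guarantee. This line does make a fusion that the antibody stains, and expressing the fusion in chick retina reproduces the overlap. However, the fusion brings a linker and GFP along with the LHX4 fragment, so that result does not locate the binding site. Antibodies binding either of those parts could survive depletion, and the overlap would still say nothing about fidelity.

Proceed as follows.

1. Amplify and sequence the junction with primers in the 5′ untranslated region and GFP. Compare the retained residues with the immunogen of any antibody you consider using.
2. Stain transgenic and nontransgenic retinas together, omitting anti-GFP. Normally nuclear staining that spreads through green cytoplasm is a warning. Higher gain can reveal native staining beside an overexpressed fusion.
3. If you try a depleted or replacement antibody, express the fusion and plain GFP separately in other cells and stain both. It should recognize neither, while still giving the native pattern in nontransgenic retina.
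4. In the meantime, choose an independent cell-type marker, M, and account for other cell types it labels. Stain M with LHX4 in nontransgenics and M with GFP in age-matched transgenics.
5. Taking X as LHX4 or GFP, calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+). Compare both at two or more stages, ideally across a change in LHX4 expression.

The marker comparison is workable, although it has not been shown to outperform other independent readouts. Even a fusion reporter can agree within about five percentage points, but this supports only a match between populations. For evidence about individual cells, first try an antibody or in situ probe against a region absent from the transgene product.

Base your validation on the marker comparison, and leave the overlap out until you know that your antibody ignores the reporter.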